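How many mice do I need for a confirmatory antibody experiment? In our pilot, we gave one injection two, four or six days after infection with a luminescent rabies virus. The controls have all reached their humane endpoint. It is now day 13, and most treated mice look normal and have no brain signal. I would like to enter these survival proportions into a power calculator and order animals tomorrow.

You do not have survival proportions yet. One injection may only postpone rabies, even with intact immunity, so today's count could inflate the effect and leave your experiment underpowered. Virus can persist at the inoculation site despite clear brain scans, then rebound two to three weeks after dosing. Deaths can come more than two months after infection.

Finish the pilot first.

1. Follow every survivor for months, imaging the inoculation site, spine and brain.
2. Check apparent cures by quantitative RT-PCR, since imaging misses small burdens.
3. Divide final survivors by animals treated, separately for each dosing day.
4. Calculate power for Fisher's exact test using those proportions and less favorable ones, because small pilots are imprecise.

Expect earlier dosing to protect better. Evidence for the reverse is thin, but labs' results on timing and durability are mixed, so check both in your model.

Budget for equally long follow-up in the confirmation. Add treated mice lacking adaptive immunity to measure delay alone, and an equally neutralizing, Fc-disabled antibody to test the contribution of effector functions.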